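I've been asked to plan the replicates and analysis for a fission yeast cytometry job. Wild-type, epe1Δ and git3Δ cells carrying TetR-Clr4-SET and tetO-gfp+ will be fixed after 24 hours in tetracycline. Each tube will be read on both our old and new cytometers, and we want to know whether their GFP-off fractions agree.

These are endpoint readings from strains that may start in different states. That misleads whenever an endpoint is taken to show how much of the original state survived. Although git3Δ lowers Epe1, it is poorly silenced at this reporter even before tetracycline, so its late off fraction can't be read as memory.

But I'm comparing each tube with itself. Whatever git3Δ does to the cells, both machines receive the same mixture, so the defect can't create a disagreement. I'll grow three cultures per strain, gate each machine at the 99th percentile of GFP-negative cells, alternate which machine goes first, and plot the paired differences against their means.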